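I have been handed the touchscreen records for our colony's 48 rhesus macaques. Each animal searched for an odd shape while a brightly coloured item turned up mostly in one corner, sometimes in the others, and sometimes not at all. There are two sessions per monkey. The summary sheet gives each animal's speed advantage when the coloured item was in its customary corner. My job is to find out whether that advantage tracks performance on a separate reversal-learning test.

What would give a monkey a large advantage? It might learn well, or it might be so drawn to colour that it has plenty of delay to lose. Distractibility could affect reversal performance too, so correlating the sheet's column would settle little.

I therefore need the raw files, including displays without the coloured item. Other-corner time minus that baseline measures capture. I will fit correct response times from all three conditions hierarchically, with correlated animal effects and reversal performance included. For each posterior draw, I will calculate the advantage's correlation with reversal, both raw and with capture partialled out.

I also need to know whether three or four unusual animals make the score look stable. I will plot half against half and session against session, flag bivariate outliers at a robust squared distance of 13.8, and report reliability and correlations with and without them. Split-half estimates will use thousands of random within-condition splits, corrected by 2r/(1+r).

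The evidence for these concerns comes mainly from one human task, so I must check their size here. If reliability is near zero, a null tells me nothing.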